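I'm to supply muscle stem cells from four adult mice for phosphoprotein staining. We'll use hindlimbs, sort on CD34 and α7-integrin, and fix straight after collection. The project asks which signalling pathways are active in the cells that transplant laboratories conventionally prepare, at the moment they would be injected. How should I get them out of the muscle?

Whatever I choose, I'll be pulling living cells from their surroundings just before examining them. Cells react quickly to that, which misleads anyone who takes the reaction for their natural state. In muscle, digestion turns on p38 and JNK within 40 minutes, at a cost to survival and engraftment. If I wanted potent cells, I'd inhibit both from harvest through sorting and digest for only 40 minutes, moving released cells to ice halfway.

But the error requires a question about undisturbed cells, and ours is about conventionally prepared ones. Their stress signalling belongs in the answer. Suppressing it would give me a description of some other preparation.

So I'll use the conventional 90-minute collagenase and dispase digestion at 37 °C, without inhibitors, then sort and fix as planned.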